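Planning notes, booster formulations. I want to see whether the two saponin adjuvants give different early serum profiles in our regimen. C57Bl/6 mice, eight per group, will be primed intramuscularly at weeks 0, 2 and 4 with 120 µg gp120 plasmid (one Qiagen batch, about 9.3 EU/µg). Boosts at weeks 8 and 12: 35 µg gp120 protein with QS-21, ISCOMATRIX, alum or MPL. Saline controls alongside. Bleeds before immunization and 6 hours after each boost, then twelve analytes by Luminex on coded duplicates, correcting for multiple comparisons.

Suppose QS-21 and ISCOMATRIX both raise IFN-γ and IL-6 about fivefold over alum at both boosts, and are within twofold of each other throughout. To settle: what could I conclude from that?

My first thought is the endotoxin in the plasmid. At 9.3 EU/µg, 120 µg delivers about 1,100 EU per prime, very roughly 100 ng of LPS. That is enough to provoke an acute cytokine response and perhaps influence priming. But such responses subside within a day or two, and tolerance largely fades over days to a few weeks, while my bleeds come four and eight weeks after the last DNA dose. Every adjuvant group also gets the same batch. To manufacture this result, a lingering effect would have to favour both saponins about fivefold over alum and remain just as strong a month later. That seems very unlikely, so I regard it as part of the shared priming background.

Next I wonder how much the similarity can bear. Being within twofold does not make the formulations identical, and with eight mice per group a modest difference could escape detection. A six-hour bleed could also miss different peaks or durations. Those points limit the scope, but they don't undermine a repeated fivefold contrast with alum, and my question is about early serum profiles in this regimen.

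I would therefore conclude that, in these DNA-primed mice at the doses used, QS-21 and ISCOMATRIX give broadly similar six-hour serum profiles, both with substantially more IFN-γ and IL-6 than alum at each boost. That fits their shared saponin chemistry, and I would have no evidence of a large difference between them on this panel. I would report their ratios with confidence intervals, claiming equivalence within twofold only where the intervals support it. The readout may include recall responses from primed cells, so I would describe it as the response to each boost formulation, without extending it to identical mechanisms or later antibody and T-cell responses.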